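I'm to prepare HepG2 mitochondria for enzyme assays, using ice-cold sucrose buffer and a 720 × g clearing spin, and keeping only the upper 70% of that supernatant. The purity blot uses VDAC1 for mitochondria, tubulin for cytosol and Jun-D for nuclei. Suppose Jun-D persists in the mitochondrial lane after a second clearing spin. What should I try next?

Most people would suspect a disturbed pellet, but leaving the bottom 30% behind makes that unlikely.

What bothers me is that "nuclear" rests on one label. A label thought exclusive can be shared by things nobody examined, inflating the intended category. Beads against HLA-G, meant to collect one placental cell type, also recover fragments of the placenta's outer layer. Those stain weakly for HLA-G, though trapping may contribute.

If mitochondria share my label, I'll overestimate contamination and spin away my yield without shifting the band. And both Jun-D and c-Jun are known residents of HepG2 mitochondria, so neither proves carryover.

Next, then, I'll blot 15–20 µg of each fraction for histone H3, using a 0.2 µm membrane. If H3 is strong in nuclei and essentially absent from mitochondria, with VDAC1 enriched and tubulin faint, I'll keep the preparation. Only clear H3 would justify another clearing spin.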